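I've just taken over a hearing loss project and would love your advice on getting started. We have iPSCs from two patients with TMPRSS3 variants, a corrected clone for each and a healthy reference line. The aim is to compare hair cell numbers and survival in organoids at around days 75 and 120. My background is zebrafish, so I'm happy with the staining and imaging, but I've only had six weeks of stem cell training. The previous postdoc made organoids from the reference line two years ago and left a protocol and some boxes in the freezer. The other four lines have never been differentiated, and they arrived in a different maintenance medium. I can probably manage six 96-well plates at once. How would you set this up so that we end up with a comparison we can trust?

I'd spend the first three months getting all five lines to make otic tissue, then compare each patient with their own corrected clone, using the reference as a run control.

- Adapt every line to the protocol's maintenance medium for at least three passages, then bank them. Check genotype, identity, karyotype and mycoplasma.
- Practise on the reference line first. Buy fresh growth factors and Matrigel, and reserve enough of each lot for the study.
- Titrate the new BMP4 on the reference line, trying 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/ml, since potency varies between lots and the inherited dose may miss. Aim for an outer epithelium about 36 µm thick on day 3, with more BMP4 making it thinner. That target may not hold for your protocol or patient lines, so carry the best dose and its neighbours forward in all five. Confirm PAX2 and PAX8 positive vesicles around days 18 to 25, and use one dose within each pair if possible.
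- Run at least three independent differentiations, preferably four or five, with pairs always together. Stagger them, starting below six plates, because months of feeding accumulate.
- Collect roughly 10 to 15 organoids per line, timepoint and run, with exclusion rules set beforehand.

Count POU4F3 and MYO7A positive cells blind, relative to SOX2 positive sensory epithelium, and report the fraction of organoids with any hair cells. Fewer cells at day 120 could mean poor production or death, so add cleaved caspase-3 and an intermediate timepoint.

Treat the differentiation as your replicate, and request second clones now to guard against clonal effects. These organoids usually make vestibular-like hair cells, so finding no difference wouldn't exclude a cochlear defect.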